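The protein LC3B runs faster on a gel once attached to lipid. So, I read, can a soluble intermediate in the same purified reaction. Counting the fast band overstates attachment unless the membranes are first spun down.

In another case, enzymes add neutral sugars and charged units alternately. Their effects on anion-exchange retention can cancel, so short products emerge with the starting material and working enzymes look dead. Both times, two molecules occupy one position.

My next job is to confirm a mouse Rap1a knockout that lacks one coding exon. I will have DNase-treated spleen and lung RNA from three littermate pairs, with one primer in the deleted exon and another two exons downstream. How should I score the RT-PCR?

If I score by length, I too am letting position identify a molecule, and anything equally long will count. My counterpart to the soluble intermediate is RNA from retrocopies, spliced messages reinserted elsewhere in the genome. Mouse Rap1a has two, and they survive the deletion. As with the unmoved column peak, success would look like failure. A better gel won't rescue me, though, because these lengths really match.

A true null can therefore give a wild-type-sized band despite clean no-RT controls. I'll search the genome with the spliced sequence, align the copies, and choose an enzyme that cuts only the parental amplicon. Then I'll run both genotypes cut and uncut, with pure parental product to confirm complete digestion. My evidence will be loss of the fragments from the knockouts.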